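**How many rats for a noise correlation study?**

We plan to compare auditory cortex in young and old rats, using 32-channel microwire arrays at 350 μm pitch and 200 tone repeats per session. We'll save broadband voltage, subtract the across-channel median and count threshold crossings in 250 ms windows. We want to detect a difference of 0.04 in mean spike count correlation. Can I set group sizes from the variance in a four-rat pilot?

**Best answer**

Before trusting that variance, notice that you are measuring agreement between detectors that sit in one fluctuating medium. A disturbance reaching several of them can trip them together, and each logs it as its own event. Replication doesn't average this away, because it keeps adding agreement.

Your detectors are the wires, and the disturbance is whatever background voltage neighbours still share once the array-wide part is gone. With Poisson-like counts, 10% shared events turn a true correlation of 0.10 into 0.19. That shift is twice your target, so a modest difference in background between age groups could pass for an effect of ageing.

On macaque arrays, shared background can inflate correlations even at 400 μm and after median subtraction, with waveforms looking normal. For rat microwires this is a suspicion, so let the pilot test it. Find each pair's fraction of crossings within ±0.5 ms. Chance is the partner's rate times 1 ms.

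If there is a widespread excess, whiten the voltages across channels before thresholding. Compute a ZCA whitening matrix, mark events beyond 3σ in its output, and re-estimate the covariance from the unwhitened data with those events left out. Apply the new matrix to the whole recording and detect negative crossings, starting at 6σ. Confirm that coincidences approach chance while rates hold, then calculate your group sizes from these correlations.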